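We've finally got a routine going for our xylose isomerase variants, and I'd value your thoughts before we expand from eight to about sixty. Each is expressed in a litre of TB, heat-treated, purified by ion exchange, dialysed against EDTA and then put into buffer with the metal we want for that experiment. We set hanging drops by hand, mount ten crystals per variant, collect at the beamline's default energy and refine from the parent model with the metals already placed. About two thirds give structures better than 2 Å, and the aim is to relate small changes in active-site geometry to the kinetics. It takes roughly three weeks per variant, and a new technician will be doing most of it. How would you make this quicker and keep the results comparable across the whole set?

I'd run batches of eight to twelve in parallel and add a check on the metals. EDTA can leave some from the host behind, buffers supply others, and a wrong or partly occupied metal can shift the geometry as much as a mutation.

1. Pilot 50 to 100 mL autoinduction cultures, followed by heat treatment and step elution from gravity columns. Check melting temperatures, since some variants may not survive heating.
2. Use Chelex-treated buffers before adding metal, and use the same preparation for kinetics and crystals. Run ICP-MS on the parent and a few stripped variants per batch.
3. Microseed from parent crystals into one small sitting-drop grid, keeping pH, metal concentration and cryoprotectant fixed. Glycerol can bind in the active site.
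4. Mount four or five crystals and collect unattended at matched dose. Take a fluorescence spectrum per variant, back-soaking if possible, and collect above and below the relevant edge where identity is doubtful. Manganese, cobalt and zinc all give anomalous peaks near 1 Å, and the wrong one can refine well by shifting its occupancy or B-factor. Magnesium needs judging by coordination instead.
5. Script refinement with shared free-R flags, omitting metals and active-site waters initially. Place them from difference and anomalous maps, then check occupancies, allowing for a split catalytic metal.

Include the parent in every batch, because its scatter tells you the smallest change you can trust. Have the technician start with the parent and two solved variants, and recheck the metals in your existing eight before expanding.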